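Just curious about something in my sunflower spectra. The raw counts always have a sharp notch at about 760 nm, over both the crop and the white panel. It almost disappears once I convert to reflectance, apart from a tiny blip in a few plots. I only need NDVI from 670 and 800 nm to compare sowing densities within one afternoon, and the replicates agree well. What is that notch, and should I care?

That notch is the oxygen A band, where atmospheric oxygen absorbs sunlight at around 760 nm, and it does no harm to your NDVI. The light is already depleted when it reaches both crop and panel, so the notch divides out when you calculate reflectance.

The leftover blip usually appears because the band is so narrow and steep that a slight change in sky conditions, sun angle or wavelength registration between the panel and crop readings prevents perfect cancellation. Chlorophyll fluorescence can also add a tiny upward bump there.

Your 670 and 800 nm bands are well clear of it and your replicates agree, so go ahead with the density comparison.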